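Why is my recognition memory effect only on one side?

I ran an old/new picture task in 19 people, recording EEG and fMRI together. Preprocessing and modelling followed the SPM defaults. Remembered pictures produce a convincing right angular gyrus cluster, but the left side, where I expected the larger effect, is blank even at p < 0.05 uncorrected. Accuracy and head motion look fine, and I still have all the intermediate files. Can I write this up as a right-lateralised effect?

Not yet, because the left angular gyrus may never have entered your analysis. EEG hardware, probably the cabling, can dim part of an image. SPM keeps only voxels above 80% of the global mean in every volume, and the group model needs them in everyone. One person can therefore erase a region, and neither looser p-values nor averages from your current contrasts will bring it back.

The first two steps matter most.

1. Display the group mask and all 19 first-level masks over the anatomy. Calculate the fraction of each angular gyrus included.
2. Look for dark patches in everyone's mean functional image, and compare them with any holes and the cable route. If coverage and intensity are intact, skip to step 8.
3. If excluded cortex still has signal, average each person's normalised, smoothed volumes to get M. Average those images across people to get G.
4. Calculate C = G / M voxelwise, guarding against near-zero M, and multiply each of that person's smoothed volumes by C.
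5. Refit the first-level and group models, then recheck the masks. Dimming shared by everyone survives this correction, so if holes remain, lower the intensity threshold and supply an explicit brain mask.
6. Regress the memory estimates on regional attenuation, 1 − M / G. A relationship suggests lingering artefact, while finding none in 19 people is only mildly reassuring.
7. Compare temporal signal-to-noise ratio between hemispheres. Rescaling amplifies noise along with signal, so the dim side may remain less sensitive.
8. Test left against right directly, using homologous regions with matched coverage. If usable signal cannot be recovered, report the region as not assessable.

Evidence for rescaling is thin, and it has not been shown to beat changing the mask. You can run both and see whether your conclusion holds.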